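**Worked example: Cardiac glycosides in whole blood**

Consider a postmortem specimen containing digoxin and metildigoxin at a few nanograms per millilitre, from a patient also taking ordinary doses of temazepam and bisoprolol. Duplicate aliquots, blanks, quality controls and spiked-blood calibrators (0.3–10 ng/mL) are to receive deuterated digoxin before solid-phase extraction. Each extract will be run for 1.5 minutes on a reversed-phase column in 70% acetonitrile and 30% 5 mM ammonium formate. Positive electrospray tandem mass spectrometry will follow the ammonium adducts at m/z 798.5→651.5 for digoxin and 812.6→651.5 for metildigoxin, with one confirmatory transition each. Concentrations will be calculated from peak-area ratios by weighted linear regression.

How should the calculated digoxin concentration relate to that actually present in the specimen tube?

In 70% acetonitrile there is little retention, so temazepam and bisoprolol may elute with the glycosides. To add signal, however, they would have to pass both mass filters, and their protonated ions, near m/z 301 and 326, are far from 798.5. They could suppress ionisation, but co-eluting deuterated digoxin is suppressed in proportion, preserving the area ratio. It corrects extraction losses likewise. Metildigoxin shares the product ion, but its precursor is 14 units heavier and is selected separately.

With confirmatory ion ratios and controls acceptable, the calculated digoxin concentration should match that in the tube within ordinary analytical error, roughly 10–15%.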